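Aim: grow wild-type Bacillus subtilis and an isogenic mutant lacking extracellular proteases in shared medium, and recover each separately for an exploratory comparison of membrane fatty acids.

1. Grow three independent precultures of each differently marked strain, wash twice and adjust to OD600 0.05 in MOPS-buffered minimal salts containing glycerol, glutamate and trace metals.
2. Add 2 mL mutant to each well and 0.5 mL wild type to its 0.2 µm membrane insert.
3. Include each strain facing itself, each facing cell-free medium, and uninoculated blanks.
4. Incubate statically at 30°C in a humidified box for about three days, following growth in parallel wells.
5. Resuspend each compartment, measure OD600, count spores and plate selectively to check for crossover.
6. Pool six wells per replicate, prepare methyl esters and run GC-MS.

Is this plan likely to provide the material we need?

My first question is whether the mutant can grow without its extracellular proteases. It would struggle if it had to digest protein for food, but glycerol and glutamate are taken up directly. Wild-type enzymes and signals may cross the membrane and soften differences between the strains, although that is part of sharing medium, and the mutant facing itself provides the reference.

Next I wonder about yield, since the insert is the limiting compartment. Six inserts give 3 mL of culture. At a final OD600 of one to two, my rough estimate is one or two milligrams of dry cells, containing tens of micrograms of fatty acids. That should be comfortable for GC-MS of the major iso and anteiso species, even if trace components are less certain. The humidified box should limit evaporation from these small volumes.

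Three static days in this medium will probably produce pellicles and some spores. Clumps can make optical density approximate, but relative fatty acid composition does not depend on an exact cell count, and resuspending each compartment collects the pellicle too. Sporulation could shift the profile, yet the planned spore counts and growth measurements should show whether the strains were harvested in different states.

Position also matters, because the insert and well differ in oxygen supply, and the mixed pairing always puts wild type on top. However, each strain facing itself supplies cells from both positions, so there is a way to separate compartment effects from strain differences. Finally, an intact 0.2 µm membrane should retain cells and spores. A film might climb over the rim, but selective plating of the marked strains should reveal that.

I would go ahead as planned. I am fairly confident that this will provide enough separately recovered material for an exploratory comparison. The remaining risk is that the profiles partly reflect oxygen supply or developmental state, and the existing controls and measurements give a reasonable way to recognize that.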